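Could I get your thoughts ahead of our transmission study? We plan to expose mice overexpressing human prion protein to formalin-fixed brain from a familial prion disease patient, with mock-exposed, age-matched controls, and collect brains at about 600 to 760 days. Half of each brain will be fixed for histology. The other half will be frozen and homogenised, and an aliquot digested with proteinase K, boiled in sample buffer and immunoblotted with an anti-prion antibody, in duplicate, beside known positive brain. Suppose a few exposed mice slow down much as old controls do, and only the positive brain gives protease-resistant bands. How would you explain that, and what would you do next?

My first reading is that the mice simply grew old and nothing transmitted. The controls slow down too, and the positive brain shows that the blot worked.

But that brain is presumably loaded with protease-resistant protein, so it tells us little about the detection limit. Formalin lowers infectivity, and some familial prions transmit inefficiently, so an infected mouse could reach 700 days with only sparse, focal deposits. Homogenising half a brain dilutes those, and a lane holds only roughly a milligram of tissue. Some familial forms are also fairly protease-sensitive. Duplicates would miss the same signal twice.

I would therefore run RT-QuIC on the frozen homogenates, and repeat the blots after phosphotungstate precipitation from a larger sample. I would also immunostain the fixed halves for prion protein and look for spongiosis and gliosis. Test all exposed mice, blinded, alongside the controls, since old overexpressers can develop abnormalities spontaneously.

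Ageing remains the best explanation for the slowing, but these blots cannot exclude subclinical infection. Transmission stays an open question until the more sensitive tests are done.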